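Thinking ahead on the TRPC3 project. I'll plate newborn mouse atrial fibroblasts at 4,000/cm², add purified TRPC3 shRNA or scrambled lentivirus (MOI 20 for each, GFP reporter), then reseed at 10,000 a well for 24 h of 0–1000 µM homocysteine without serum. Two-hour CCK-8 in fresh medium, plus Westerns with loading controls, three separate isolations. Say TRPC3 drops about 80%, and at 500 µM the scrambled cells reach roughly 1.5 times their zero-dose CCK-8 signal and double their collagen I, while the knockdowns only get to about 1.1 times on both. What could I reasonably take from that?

Let's trace the colour first. Homocysteine is a thiol and could reduce CCK-8 directly, but we replace the medium, and any residue would affect both groups alike. It cannot readily explain 1.5 versus 1.1. Cellular reducing activity then makes soluble formazan, which stays in the well, so we are measuring cell number multiplied by activity per cell.

Collagen starts as procollagen and is retained, secreted, deposited or degraded. A lysate blot misses what went into the medium, but its loading control accounts for cell number. Altered secretion would have to hide nearly the whole response in the knockdowns, which is less likely than weaker induction, given the parallel CCK-8 result.

Upstream, matched virus and reseeding largely account for transduction stress and starting numbers. A single hairpin could still have off-target effects, so a second hairpin or rescue would firm up the attribution.

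We can reasonably conclude that TRPC3 contributes substantially to the homocysteine-induced rise in viable-cell signal and cell-associated collagen I, since knockdown removes roughly 80% and 90% of the respective increases. We should show the zero-dose values and test the knockdown-by-dose interaction. This supports a role in fibroblast activation at 500 µM in culture, while a specific claim of proliferation needs counts or EdU.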